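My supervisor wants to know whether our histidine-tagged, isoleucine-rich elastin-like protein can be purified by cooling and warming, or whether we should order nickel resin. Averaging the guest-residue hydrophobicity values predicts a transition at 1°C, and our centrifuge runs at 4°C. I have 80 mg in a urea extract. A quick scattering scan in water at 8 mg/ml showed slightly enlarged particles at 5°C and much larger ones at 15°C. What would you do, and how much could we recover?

I would try temperature cycling with a very short cold spin. Your calculated transition makes it seem that everything will pellet at 4°C, but aggregation can stretch over ten degrees or so, and your scan suggests you are near its beginning. There, most of the protein stays in the supernatant, and centrifuge time is the setting to watch. Allow for losing around a fifth with a quick spin and a third with a 30-minute one. These are rough guides from just one protein, so measure yours as follows.

First, repeat the scan at the concentration you will process, since concentrated samples aggregate earlier. Begin at 0°C and read every 2°C until growth ends, ignoring the absolute particle sizes.

Next, get rid of the urea by ammonium sulfate precipitation, using as little salt as works. A sensible trial is 0.4 M. Add cold water at roughly 7.5 ml per gram of precipitate. Resist putting urea back to protect your yield, because 4 M can move the transition out of reach of ordinary warming.

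Then centrifuge small portions at 4°C and 17,000 g for times spanning 2 to 30 minutes, measuring each one's temperature as it comes out. Quantify the target in every pellet and supernatant by gel densitometry, scaled for dilution and volume. Loss equals pellet target divided by the target in both fractions. Pick the earliest time that removes contaminants. Your expected mass is 80 mg × (1 − loss), or about 65 mg for now.

Finally, give the cleared liquid 30 minutes at room temperature and pellet the product for 20 minutes at 25°C. Dissolve it in cold water, run a purity gel, and use A260/A280 to look for nucleic acid carryover.

Nickel chromatography in urea remains a reasonable fallback, though I would expect similar purity and no gain in yield.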